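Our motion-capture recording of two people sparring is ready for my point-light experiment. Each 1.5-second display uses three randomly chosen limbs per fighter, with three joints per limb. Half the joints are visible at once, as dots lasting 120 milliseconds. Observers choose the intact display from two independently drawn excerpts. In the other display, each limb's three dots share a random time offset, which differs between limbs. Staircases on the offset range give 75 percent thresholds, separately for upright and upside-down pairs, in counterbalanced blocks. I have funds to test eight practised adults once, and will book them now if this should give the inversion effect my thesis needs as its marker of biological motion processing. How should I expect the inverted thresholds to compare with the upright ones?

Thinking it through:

An inversion effect requires observers to rely on their knowledge of upright bodies, so the question is whether anything else reveals the intact display. Your 120-millisecond lifetimes and sparse sampling hinder the tracking of single dots, but they preserve local velocity, and people can see bodies under such conditions. Practice is also unlikely to bias the comparison, because counterbalancing spreads learning across both orientations.

The offsets need more thought. Each limb's three dots shift together in time, so every limb keeps its natural swing, segment lengths and acceleration under gravity. These cues suffer with inversion, but they are equally present in both alternatives and cannot identify the answer. Your effect therefore depends on how observers judge the relations between limbs.

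Sparring fighters continually advance, retreat and bob, carrying all their limbs with them. Once the limbs come from different moments, one may still be advancing while another retreats. For a fighter moving at one metre per second, a 200-millisecond offset also displaces a limb by 20 centimetres. The intact display thus tends to contain two compact clouds of dots moving coherently, while the altered one looks looser. Turning the displays upside down preserves that difference exactly. Independent excerpts and random limb selection make the cue noisier, but it still favours the correct answer, and practised observers are well placed to exploit it. Knowledge of upright coordination could help, but only if it adds information at offsets as small as those this simpler cue reveals.

I would expect inverted thresholds to be about the same as upright ones, with any difference too small for eight observers to establish. I am moderately confident, since it depends on how much your fighters move around. Hold off booking, and add a condition in which each joint receives its own offset, disrupting the structure within limbs that upright viewing should help people recover. Pilot both versions on yourself and a colleague, then spend your funded sessions on one that shows an inversion cost.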